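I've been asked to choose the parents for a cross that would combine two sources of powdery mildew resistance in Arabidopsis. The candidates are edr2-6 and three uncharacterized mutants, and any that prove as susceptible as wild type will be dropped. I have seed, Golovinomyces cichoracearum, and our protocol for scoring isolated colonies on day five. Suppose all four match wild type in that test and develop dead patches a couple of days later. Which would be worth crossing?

I couldn't drop any on that evidence. After sparse inoculation, edr2-6 supports apparently normal fungal growth through day five, yet a week after heavy inoculation it bears about a fifth of wild type's conidiophores per leaf area. Our protocol probably finishes before the lesions can deprive the fungus of living tissue. It could cost me a good parent.

What I most need is a heavier dose together with a later harvest. I'll inoculate three-week-old candidates and wild type at about 100 conidia/mm², checking the dose on agar-coated coverslips. On day seven I'll stain with trypan blue and count mature conidiophores per mm², since the colonies will overlap. Five random 0.16 mm² fields on each of at least ten leaves per line will do, with dead and empty fields kept to avoid bias.

For the three new mutants, those settings are only a starting point. I'll run our usual test alongside, from the same plants and spores. A clearly lower mutant-to-wild-type ratio in the heavy, late assay will mean our test misses their resistance. I'll pick the parents once both counts are in.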